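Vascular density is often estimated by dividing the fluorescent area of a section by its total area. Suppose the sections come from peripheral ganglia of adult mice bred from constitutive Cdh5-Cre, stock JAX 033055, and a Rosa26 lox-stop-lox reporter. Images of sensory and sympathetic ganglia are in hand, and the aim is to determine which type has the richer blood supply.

Excision is inherited, so signal marks every lineage that has recombined. Hence, reporter area = endothelial area + blood-lineage area + recombined neuronal area.

The last term vanishes in stellate ganglia. In dorsal root and nodose ganglia it includes almost every neuron, probably reflecting transient embryonic Cdh5 activity. Equal vascularity can therefore produce very unequal fluorescence.

Instead, divide the area of tubes positive for an endothelial marker by tissue area. Count reporter-positive NeuN cells in each ganglion type, because this pattern rests on one allele. Tie2-Cre offers an endothelial comparison without dorsal root ganglion neuron labeling.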